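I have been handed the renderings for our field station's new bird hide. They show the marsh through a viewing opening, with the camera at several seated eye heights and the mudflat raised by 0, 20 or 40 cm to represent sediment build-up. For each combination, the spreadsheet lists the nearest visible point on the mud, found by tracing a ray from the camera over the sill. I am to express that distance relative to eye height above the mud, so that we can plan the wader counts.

My first thought is to use camera height minus the rise in the mud. Is there any reason not to? A raised ground surface in a rendered scene does cause trouble when people look at the display and judge sizes or openings. Their perceived eye level need not coincide with the vanishing point, and it can creep upward with the ground. For data like those, I would collect eye-level settings from everyone in every scene and give subjective and geometric ratios together.

But these distances came from tracing rays. Nobody judged anything, and whether a sill blocks a line of sight depends only on the positions of the eye, the sill and the mud. Where a birdwatcher feels their eye level to be cannot move that line.

So I will subtract 0, 20 or 40 cm from each camera's height above the original mudflat, put the distances in the same units, and divide. I will tabulate the ratios beside the raw distances, which show how much nearby mud the counters will miss.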